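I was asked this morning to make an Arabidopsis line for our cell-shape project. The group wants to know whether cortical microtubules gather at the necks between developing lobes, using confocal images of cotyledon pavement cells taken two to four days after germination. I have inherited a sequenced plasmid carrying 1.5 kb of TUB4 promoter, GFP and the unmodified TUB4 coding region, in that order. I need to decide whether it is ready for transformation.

My first question is where this fusion has to work. If we were imaging roots, I would expect a diffuse glow, because the unmodified protein barely enters microtubules there, and I would introduce T166A before going further. But every image will come from cotyledons. Aerial tissues incorporate the wild-type fusion, so the plasmid can go in as it is. I will leave the promoter alone too, as 35S expression would cost seedling growth and survival.

After transformation I will look through roughly ten independent lines, using pavement cells of the right age, and pick those with crisp filaments and little haze. To compare them, I will count filaments crossing a transect and divide by its length. Antibody staining will tell me whether the bright peaks really are microtubules.

Because shape is our readout, the marker must not distort it. I will check cell outlines, root elongation, skewing and cell-file twisting against untransformed seedlings. Then I can compare filament density at necks and lobes in the lines that pass.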